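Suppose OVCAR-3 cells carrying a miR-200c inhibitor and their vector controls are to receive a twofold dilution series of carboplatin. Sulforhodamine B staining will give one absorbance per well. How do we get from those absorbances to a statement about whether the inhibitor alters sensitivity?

Absorbance measures the protein attached at fixation, possibly including that of cells destined to die. The treated-to-untreated fraction therefore belongs to one exposure time, t, as does the fitted IC50. Hence resistance is R(t) = IC50(inhibited, t)/IC50(control, t), and nothing requires R to stay constant.

In these cells, R is near one at 72 hours but exceeds ten at 120. Paclitaxel's ratio rises earlier, so it cannot set the schedule for carboplatin. Expose parallel plates for 72 and 120 hours, and calculate both ratios before judging sensitivity unchanged.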